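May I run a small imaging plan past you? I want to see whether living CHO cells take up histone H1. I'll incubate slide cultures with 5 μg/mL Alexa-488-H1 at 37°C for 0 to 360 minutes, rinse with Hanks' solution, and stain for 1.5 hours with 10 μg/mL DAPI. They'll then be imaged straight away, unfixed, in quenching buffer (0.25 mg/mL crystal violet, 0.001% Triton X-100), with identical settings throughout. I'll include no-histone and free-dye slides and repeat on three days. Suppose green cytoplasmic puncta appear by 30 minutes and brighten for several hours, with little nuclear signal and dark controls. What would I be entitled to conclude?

You could conclude that living CHO cells progressively internalise labelled H1 into cytoplasmic compartments, consistent with endocytosis, with little reaching the nucleus.

Could the Triton be letting things in? At 0.001%, it's roughly fifteenfold below its critical micelle concentration and a hundredth of a usual permeabilising dose, and exposure is brief. Free histone has already been rinsed away, and any quencher entering would dim the signal. Every slide gets the same buffer, so it wouldn't explain puncta that brighten with incubation time.

The dark controls argue against autofluorescence and free dye, while quenching removes surface signal. Just report the times as H1 exposure followed by 90 minutes in DAPI.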